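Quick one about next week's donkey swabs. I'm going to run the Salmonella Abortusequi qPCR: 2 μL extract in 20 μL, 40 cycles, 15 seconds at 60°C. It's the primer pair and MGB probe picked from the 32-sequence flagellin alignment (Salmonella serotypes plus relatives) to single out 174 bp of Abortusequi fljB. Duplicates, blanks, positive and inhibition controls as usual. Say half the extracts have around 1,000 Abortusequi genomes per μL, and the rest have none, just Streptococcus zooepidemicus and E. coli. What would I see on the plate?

Each positive well gets about 2,000 genomes, so roughly 2,000 copies of fljB. If a single copy crosses threshold at around cycle 38 to 40, that puts you about 11 cycles earlier, comfortably inside the run. Fifteen seconds at 60°C is normally enough for 174 bp with a fast mix.

The first thing to weigh is cross-reaction, since an alignment of 32 sequences can't represent every Salmonella, and other serovars carry related phase 2 flagellins. That could matter for unknown field samples, but your negatives contain no Salmonella. S. zooepidemicus has no flagellin gene, and the E. coli flagellin would have to bind both primers and the mismatch-sensitive MGB probe in a region chosen for being distinctive. That is very unlikely.

The other is that swab extracts differ from a clean positive control in carrying donkey DNA, mucus and perhaps blood, so their efficiencies needn't match. A delay of a cycle or two would bias a copy number estimate, but losing these positives would take about ten cycles, or roughly a thousandfold suppression. That is unlikely after purification, and your inhibition controls would show it.

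You should see a clean split. The Abortusequi half should give sigmoid curves at a Ct of roughly 27 to 30, depending on your instrument and threshold, with duplicates within about half a cycle. The Streptococcus and E. coli extracts should stay flat in the target channel through cycle 40, as should the blanks, while the positive and inhibition controls amplify normally.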